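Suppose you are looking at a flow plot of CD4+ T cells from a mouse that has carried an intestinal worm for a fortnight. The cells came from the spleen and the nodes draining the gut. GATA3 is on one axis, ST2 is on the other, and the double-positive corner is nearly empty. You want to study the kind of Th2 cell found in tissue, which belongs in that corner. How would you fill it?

That plot arises because you have caught the cells partway through their development. Antigen has primed them in the lymphoid organs, but they still need a tissue signal such as IL-33.

So give them that signal. Put total CD4+ cells into uncoated wells at half a million per milliliter of complete RPMI. Add 25 ng/mL mouse IL-33 and 100 U/mL human IL-2, and in five days expect ST2 on about half of those expressing IL-4.

You will be tempted to add anti-CD3/CD28, and resisting is the most important thing you can do. Even with IL-33 in the dish, it costs you ST2+ cells, both as a fraction and in total. You can leave IL-4 and anti-IFN-γ on the shelf as well. Will TSLP get you more cells? It will only if IL-25 goes in too.

Our knowledge here comes from one worm, Heligmosomoides polygyrus, so check for yourselves. Include an antibody-stimulated well and an IL-2-only well, count GATA3+ST2+FOXP3− cells, and measure secreted amphiregulin. And remember that the infection is essential, because cells from uninfected mice hardly respond.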